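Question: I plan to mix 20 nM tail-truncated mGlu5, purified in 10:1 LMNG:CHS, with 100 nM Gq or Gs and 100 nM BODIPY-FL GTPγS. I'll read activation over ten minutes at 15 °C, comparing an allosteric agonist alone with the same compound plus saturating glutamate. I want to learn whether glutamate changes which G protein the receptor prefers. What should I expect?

Best answer: Bear in mind that you are measuring preference in a stripped-down system, with a detergent micelle replacing the membrane. Material removed for convenience often helps hold a protein in its working shape, and interactions that need that help then look weaker than they are.

Mass spectrometrists meet this when they trim sugar chains to simplify spectra. In one antitrypsin variant, a fucose sugar favours binding to a protease, but the advantage vanishes when the chain tips are cut off, probably because the fucose works by positioning them.

Your discarded component is the bilayer. That alone can't tell you which response will suffer, but for truncated mGlu5 there is an answer, though it rests on one ligand pair. Expect the allosteric agonist to activate both G proteins, and glutamate to raise Gq modestly while abolishing Gs. It will look convincingly like a switch of partners.

However, that loss depends on being in detergent, even with CHS present and Gq working well. In bicelles, the pair activates Gs. Before claiming ligand-directed selectivity, put part of your preparation into 12% DMPC:CHAPSO bicelles at 2.8:1. Run no ligand, each ligand and both together, comparing each response with the ligand-free baseline in its own environment by Dunnett's test. If lipid restores Gs with your compound, report an environment-dependent loss.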